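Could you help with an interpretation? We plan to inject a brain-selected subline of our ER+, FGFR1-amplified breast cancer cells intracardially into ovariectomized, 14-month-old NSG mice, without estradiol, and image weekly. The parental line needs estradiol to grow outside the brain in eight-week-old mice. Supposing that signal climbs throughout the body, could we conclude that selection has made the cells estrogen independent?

Your comparison changes the host along with the cells. A growth requirement describes cells in particular surroundings, so it can disappear when the surroundings change, even if the cells haven't. Here the subline gets old hosts and the parent young ones, and you could credit selection with an effect of age.

Mice over a year old can support this kind of line in both body and brain without estradiol, even after ovariectomy. Nobody knows why, but your parental cells might do just the same.

Inject parent and subline side by side into aged mice and into young ovariectomized mice. Expect substantial systemic disease in both aged groups, and set humane endpoints for it. Attribute a difference to selection only within one age, and describe it as growth without ovarian estrogen, since other sources of the hormone remain.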